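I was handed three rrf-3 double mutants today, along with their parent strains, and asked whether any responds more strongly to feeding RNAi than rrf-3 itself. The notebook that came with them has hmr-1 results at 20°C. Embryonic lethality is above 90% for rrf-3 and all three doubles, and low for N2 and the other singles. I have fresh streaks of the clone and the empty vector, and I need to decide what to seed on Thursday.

An almost complete phenotype can sit just above a steep knockdown threshold. With N2 responding so poorly, rrf-3 may have very little margin, and one part vector in three could let most embryos hatch. My habitual twofold series might leave me with one dead plate and a row of healthy ones.

So I will equalize culture densities and seed 100%, 85%, 75%, 67% and 50% hmr-1 by volume, piloting on rrf-3 and one double. I want the strongest mixture that leaves rrf-3 at about 5–20% lethality. That feels low, but only an increase interests me. I will fill in any abrupt gap and go under 50% only if lethality stays high. The window is borrowed from slim evidence on another clone, so my pilot has the final say.

Afterward, each double goes beside both parents on the same batch, at 20°C, with vector-only plates throughout. If everything hatches or everything dies, I must reset the dose. Any promising double gets retested on a second weak clone.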